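An effect that rises early and is then cleared away can be invisible by the time anyone measures it.

Stem cell biologists meet this when screening a mixed culture for genes that trigger differentiation. Potent genes act within a day, but their cells then divide slowly and die more often. After several days, unchanged neighbours have crowded out some of the best hits.

Stroke researchers meet it when they inject tiny fibrin clots into the artery feeding a rat's brain. The clots lodge, yet can be gone within a day, by an unknown route. Despite their different mechanisms, both experiments can succeed and later look like failures.

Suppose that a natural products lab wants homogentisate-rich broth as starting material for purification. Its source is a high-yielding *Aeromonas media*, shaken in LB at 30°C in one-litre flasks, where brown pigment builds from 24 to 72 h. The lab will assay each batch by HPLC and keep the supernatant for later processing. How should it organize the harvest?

The desired product here is an intermediate, and intermediates are removed as well as made. Homogentisate corresponds to the responding cells and the lodged clots, and its exit is probably oxidation followed by polymerization. Choosing the darkest broth would therefore discard the yield, and might persuade the lab that it has a poor producer.

Where the maximum lies is a fact about this bacterium. Free homogentisate is highest at about 24 h, as colour appears. It is very low at 12 and 36 h and undetectable from 48 h, with a day of darkening still to come.

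Harvest at the first visible brown. In a pilot flask, bracket that moment at intervals of 12 h or less, since vessel size may shift it. Remove the cells promptly, add 100 µL of glacial acetic acid per mL, clarify again, and freeze at −20°C.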